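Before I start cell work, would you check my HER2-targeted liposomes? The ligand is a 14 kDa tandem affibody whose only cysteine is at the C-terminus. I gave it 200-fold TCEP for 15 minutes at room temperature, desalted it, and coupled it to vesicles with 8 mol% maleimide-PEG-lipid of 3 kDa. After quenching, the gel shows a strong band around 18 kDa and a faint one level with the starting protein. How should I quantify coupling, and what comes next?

Rejecting this batch as over-reduced would waste a sound preparation. These conditions are a concern for nanobodies, whose buried disulfide can open and supply two extra thiols to a maleimide-rich surface. Your protein has only one cysteine, so it has no internal disulfide and offers just one thiol. TCEP simply frees that thiol from dimers or small disulfide adducts.

Read the gel in the ordinary way. One lipid predicts 14 + 3 = 17 kDa, and a band around 18 kDa agrees within the accuracy of SDS-PAGE for a PEG conjugate. Using a quenched sample taken before dialysis, subtract background from unsaturated bands and calculate efficiency as conjugated/(conjugated + free). Sampling after purification would inflate the figure because uncoupled protein has been removed.

There is no need to shorten the reduction or lower the maleimide content. Dialyze with a membrane that passes the free affibody, then compare binding on HER2-positive and HER2-negative cells. Include excess free affibody as a competitor, and proceed if binding is specific.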